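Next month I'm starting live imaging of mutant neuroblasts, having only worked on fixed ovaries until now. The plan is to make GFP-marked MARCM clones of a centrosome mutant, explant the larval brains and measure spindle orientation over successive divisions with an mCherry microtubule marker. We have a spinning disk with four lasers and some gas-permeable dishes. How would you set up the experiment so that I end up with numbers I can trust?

I'd first establish that control neuroblasts divide normally under your imaging conditions, then measure angles in 3D in verified mutant cells. Microtubules alone give you the change in axis between divisions. Alignment with polarity needs a cortical marker such as tagged Baz or Pon, in which case a nuclear clone marker keeps the crescent visible.

- Heat shock at 37°C for 30 to 60 minutes about a day after hatching and image three days later. Check centrosome markers in fixed clones of that age, because inherited protein can mask the phenotype.
- Central brain neuroblasts can silence GAL80 and turn green while still heterozygous, so count background clones in siblings without heat shock. Use a spare channel to genotype filmed cells, either by staining for the protein afterwards or by loss of a GAL4-independent marker distal to the FRT on the GAL80 arm. Assign genotype blind to the angles, and never drop a cell just because it divides normally.
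- Use wild-type FRT clones as your main control. A ubiquitously expressed mCherry marker also gives you neighbouring controls, whereas a UAS version labels only the clone.
- Dissect in Schneider's medium without pulling on the lobes, and discard damaged brains. Mount on the membrane in medium with serum and a few fat bodies, using spacers under the coverslip and halocarbon oil around the edge. Compression can itself reorient spindles.
- Start at 25°C with a 60x silicone or water objective, taking 20 to 25 slices at 1 µm every 60 to 90 seconds for four hours. Use low power and 50 to 100 ms exposures, and capture the clone marker only occasionally.
- Expect controls to divide roughly every one to two hours. If cycles lengthen, reduce the light first, then check dissection and medium.
- Measure the axis at anaphase onset, blind to genotype, correcting for brain rotation. If mutant poles are unfocused, use the line between the daughter centres at telophase in all genotypes. Remeasure a subset to estimate your error.
- Aim for about 30 neuroblasts from at least eight brains per genotype, accounting for brain in the statistics. Record arrested cells too, since requiring two divisions selects for the mildest mutants.

Spend the first week practising on controls, choosing large, superficial central brain neuroblasts nearest the coverslip. If usable clones prove scarce or hard to verify and homozygotes reach third instar, image those instead for many more cells per movie.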